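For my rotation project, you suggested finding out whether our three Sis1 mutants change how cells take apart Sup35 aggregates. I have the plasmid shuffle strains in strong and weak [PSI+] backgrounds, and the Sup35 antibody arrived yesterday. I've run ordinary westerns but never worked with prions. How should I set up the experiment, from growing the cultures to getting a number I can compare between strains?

I'd use a cycloheximide chase and measure SDS-soluble Sup35. Prion polymers survive SDS at room temperature, so only monomer enters an ordinary gel, while a boiled aliquot gives the total.

- Shuffle in each mutant and wild-type SIS1 on 5-FOA, keeping three independent isolates. Check color on quarter-strength YPD, since Sis1 mutants can lose the prion. With ade1-14, strong is white, weak is pink and [psi-] is red.
- Grow in YPD at 30°C to an OD600 of about 0.5, including a [psi-] control. Add fresh cycloheximide to 100 µg/mL and collect about 10 OD units at 0, 30, 60 and 120 minutes. Check that growth stops, and freeze pellets immediately.
- Bead beat cold in 50 mM Tris pH 7.5, 150 mM NaCl and protease inhibitors. Clear at only 500 g for two minutes, because hard spins remove polymers.
- Match protein concentrations and split each lysate into two tubes of sample buffer with 2 percent SDS. Leave one at room temperature and boil the other for ten minutes.
- Load about 10 to 20 µg on an 8 percent gel and blot, preferably with fluorescent detection. Include a dilution series to check linearity.

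Divide unboiled by boiled signal to get the soluble fraction. Your comparison number is the fraction at 120 minutes divided by that at 0, averaged across isolates and reported with the starting value. The [psi-] control should stay near 100 percent soluble.

Compare each mutant's ratio with wild type in the same variant, not with 1. Monomer keeps joining aggregates during the chase, so expect wild type to fall in weak [PSI+], though perhaps not in strong. A mutant that merely stays flat in weak [PSI+] could therefore be releasing more or capturing less. Repeat interesting ones and wild type in at least five cultures each, with and without 3 to 5 mM guanidine hydrochloride to inhibit Hsp104. If guanidine restores the mutant's decline, that supports extra release. Also run SDD-AGE, an agarose gel for polymer size. Larger polymers suggest poorer fragmentation, and this is also your fallback if monomer is too faint.

Pilot with wild-type weak [PSI+] and [psi-] first, since the larger soluble pool in weak strains makes the assay easier to learn.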